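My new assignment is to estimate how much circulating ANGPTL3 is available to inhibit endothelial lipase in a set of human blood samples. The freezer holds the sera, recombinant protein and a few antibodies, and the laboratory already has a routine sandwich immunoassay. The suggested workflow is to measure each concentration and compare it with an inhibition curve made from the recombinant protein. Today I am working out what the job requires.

That comparison assumes my samples resemble my standard, and they probably do not. Cultured cells make mainly active trimer. Serum ANGPTL3 seems to be mainly intact but inactive monomer, which our two-epitope assay happily detects. I could easily claim over twice the inhibitor that is present.

What I need is a sandwich with an identical clone on both sides, so that signal requires at least two chains. I will try an N-terminal monoclonal first, since that domain stays trimeric and active after cleavage, and check my standard by mass photometry.

To trust it, I must run serum through a size-exclusion column and find a single early peak, with the routine assay showing a bigger one just behind. Spiked wild type should enlarge the first, and spiked L124A should enlarge only the second. I must also exclude or correct for ANGPTL3/8 signal.

I will report fasting trimer, total, their ratio and ANGPTL3/8. Monomer predominance rests on few healthy donors, so my own fractions matter. I will not translate any concentration into inhibition in vivo.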